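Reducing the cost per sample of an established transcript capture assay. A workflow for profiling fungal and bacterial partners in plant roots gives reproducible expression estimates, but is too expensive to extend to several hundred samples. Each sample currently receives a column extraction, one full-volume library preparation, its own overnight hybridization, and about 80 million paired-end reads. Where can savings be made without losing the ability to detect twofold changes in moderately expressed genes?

The biggest savings are in sequencing less and pooling libraries before capture. Keep your biological replicates, since they matter more than depth for detecting twofold changes. I'd make the changes in this order.

- Reduce depth to about 10 to 20 million reads if counts allow. Test this for free by subsampling existing data to 5, 10 and 20 million and rerunning the analysis. Aim for at least 50 to 100 counts per sample in the genes of interest, letting the partner with fewer counts set the depth.

- Capture eight libraries together, which cuts bait costs nearly eightfold, and try 12 to 16 if complexity holds. Use unique dual indexes and roughly 100 to 250 ng of each library, within the kit's limit. Group by microbial load, estimated by RT-qPCR, so heavily colonized roots don't take most of the reads, and spread treatments across pools.

- Prepare libraries at half volume. This usually works by hand, whereas quarter volumes are safer with a liquid handler. Keep RNA input as high as the chemistry allows.

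- Move to plate extraction with magnetic beads last. The saving is smaller, and root inhibitors can erase it through failed libraries.

Keep the DNase treatment and any rRNA depletion you use now. Oligo(dT) selection is cheaper, but would lose the bacterial mRNA from a shared library.

If you capture from total RNA and fungal counts limit the depth cut, look for rRNA carryover, which can leave most of a eukaryote's reads uncountable even when bacterial capture is clean. This varies between systems, so check the fungal coding and rRNA fractions in your data, keeping multimappers. If rRNA dominates, price a separate poly(A) library and capture for the fungus against the sequencing it would save.

Validate the new workflow on 12 to 16 existing RNAs spanning two conditions and including your least colonized roots. Compare fold changes, dispersion and duplication with the original results, looking for a fold change slope near one. Use those dispersions in a power calculation, with six replicates per group as a starting point. If weak samples lose genes, give them full reactions and pools of four.

If library preparation then dominates the cost, consider early barcoding such as RNAtag-Seq, with matching blockers. If only a few dozen genes matter, high-throughput RT-qPCR may be cheaper altogether. Whichever you choose, get a bulk quote on a single reagent lot, which also removes a batch effect.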